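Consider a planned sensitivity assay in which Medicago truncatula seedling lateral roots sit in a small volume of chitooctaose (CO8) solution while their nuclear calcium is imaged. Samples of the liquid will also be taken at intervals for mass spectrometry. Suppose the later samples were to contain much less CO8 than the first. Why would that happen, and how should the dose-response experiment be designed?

Such a decline is expected. These roots remove about half of the applied CO8 within 10 minutes. Root chitinases are the likely cause, although that has not been proved. The design follows from how each data point arises.

1. You apply a concentration C₀. At time t, the solution holds C(t) = C₀ × s(t), where s is the fraction remaining. It starts at 1 and is near 0.5 by 10 minutes. Timed MALDI-TOF samples follow this roughly, but a falling signal does not identify what removed the CO8.

2. The calcium response develops while s is falling. A point plotted at C₀ therefore records the outcome of a declining exposure that began at C₀.

3. Multiplying the axis by 0.5 cannot repair this. The fraction changes with time, and fragments of four or more sugar units also stimulate the root. Half the CO8 need not mean half the stimulus.

4. The practical course is to keep s higher for longer. Pretreat roots with the chitinase inhibitor acetazolamide at 1 mM for 30 minutes. Then apply every CO8 dose with 1 mM acetazolamide still present. The loss slows, oscillations begin earlier, and the response becomes more sensitive. Protection is partial, so s still drops below 1.

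5. The response depends on both the exposure and the root's responsiveness. Preserved CO8 could explain the improvement, but the drug also inhibits carbonic anhydrases and might change responsiveness, for example through cell pH. It causes no oscillations alone, yet that does not exclude its amplifying a response to CO8.

6. The treated curve consequently needs an untreated partner. Run parallel roots in 0.1% DMSO, matching solvent, volume and timing throughout.

Plot both curves against starting concentration, and report each sensitivity estimate with the condition that produced it.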